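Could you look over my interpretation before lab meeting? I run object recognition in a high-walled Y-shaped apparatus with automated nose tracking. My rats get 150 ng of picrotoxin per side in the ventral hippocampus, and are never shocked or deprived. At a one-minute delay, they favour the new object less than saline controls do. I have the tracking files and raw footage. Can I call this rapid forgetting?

Not yet. That dose, and even 100 ng, can give most unstressed rats seizure signs and cut their sampling, whatever the apparatus. Nose tracking won't flag those signs, so score the footage for wet dog shakes, twitching, wild running and convulsions, and compare sample exploration between groups. Claim forgetting only if the deficit persists without either problem. Otherwise, pilot lower doses. Add counterbalanced muscimol as well, since dorsal hippocampal inactivation can impair even one-minute recognition. Results vary among labs, so check both points in your colony.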